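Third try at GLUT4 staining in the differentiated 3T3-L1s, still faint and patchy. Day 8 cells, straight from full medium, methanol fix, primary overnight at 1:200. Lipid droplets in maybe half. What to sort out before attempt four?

Sort out the differentiation first. GLUT4 is strongly expressed only in mature adipocytes, so half a culture will look patchy. Check your existing slides: if the fat-laden cells are the brighter ones, that's your main problem.

Use low-passage cells that never reached confluence during maintenance, and induce two days after confluence with 0.5 mM fresh IBMX, 1 µM dexamethasone and 1 to 10 µg/ml insulin, plus 2 µM rosiglitazone. After two to three days, switch to insulin alone for two more. Stain at day 10 to 12, aiming for over 80% with droplets. If that fails, try another vial or serum lot.

Next, swap methanol, which extracts lipid and distorts adipocytes, for 4% paraformaldehyde for 15 minutes, with 0.1% saponin in the block and antibody solutions. Try the primary at 1:50, 1:100 and 1:200, with undifferentiated cells as a negative control.

Serum-starve for two hours as well, which gathers GLUT4 into an easily seen perinuclear pool. Give a parallel coverslip 100 nM insulin for 20 minutes to look for a surface rim.

If fat-laden cells are still faint, blot day 0 and day 10 lysates without boiling, since GLUT4 aggregates. Strong induction on the blot means it's time to try an antibody validated for immunofluorescence.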